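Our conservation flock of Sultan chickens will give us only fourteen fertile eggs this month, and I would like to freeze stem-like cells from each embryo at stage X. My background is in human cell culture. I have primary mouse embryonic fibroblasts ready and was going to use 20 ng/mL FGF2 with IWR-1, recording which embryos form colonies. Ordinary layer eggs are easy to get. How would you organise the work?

Obtain STO mouse fibroblasts before opening any Sultan eggs. In this medium, chicken cells mostly differentiate on primary fibroblasts, and you could lose roughly nine embryos in ten. With STO, most should give colonies. Extra inhibitor will not compensate for the feeder.

1. Grow STO in DMEM with 10% fetal bovine serum. Treat with 10 µg/mL mitomycin C for two hours, wash, and freeze aliquots.
2. Thaw them into 24-well plates coated with 0.1% gelatin a day ahead.
3. Gently disperse each area pellucida into its own well with both IWR-1 and XAV-939. Cut FGF2 to 4 ng/mL, because your dose impairs passaging.
4. Feed daily. After two to three days, use Accutase for five to seven minutes and replate on fresh STO.

Rehearse with layer eggs to check the feeders and inhibitor doses, dividing embryos with colonies by embryos seeded. This advice rests on limited evidence, and Sultans may behave differently. Expect only several passages, so freeze early and test a thaw. Do not assume that these vials could restore your flock.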